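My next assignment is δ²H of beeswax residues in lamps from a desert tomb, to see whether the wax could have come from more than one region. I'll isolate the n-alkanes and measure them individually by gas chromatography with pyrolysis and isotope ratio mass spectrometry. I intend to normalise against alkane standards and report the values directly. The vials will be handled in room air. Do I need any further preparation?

Room moisture would matter for bone collagen, where some hydrogen exchanges with water. There I'd measure the fraction on our own system, because gelatinised archaeological collagen can show about 6% with mild online equilibration, against the customary 17–25%, and labs differ.

But these are n-alkanes. All their hydrogen is bound to carbon and stays put during handling, so there is no exchanged fraction to measure or borrow. Equilibrating them with two waters would add nothing. I'll run the alkane standards, normalise as planned and compare the lamps.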